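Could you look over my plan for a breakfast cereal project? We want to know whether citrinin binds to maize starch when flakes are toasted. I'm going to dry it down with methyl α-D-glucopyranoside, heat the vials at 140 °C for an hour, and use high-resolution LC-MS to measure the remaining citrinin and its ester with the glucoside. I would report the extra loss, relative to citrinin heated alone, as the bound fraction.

That figure would mistake disappearance for binding. Dry heating with methyl glucoside increases citrinin loss but leaves at most traces of identifiable conjugates.

Heat citrinin with starch itself, then digest with heat-stable α-amylase at 95 °C for 30 minutes. Since conjugates might form during digestion, also digest heated starch given equal citrinin just beforehand. In positive mode, look beyond the intact ester to m/z 369.154 and 531.207, the glucose and disaccharide conjugates that have lost water and CO₂. Take peaks found mainly in the co-heated sample as evidence of binding during heating.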